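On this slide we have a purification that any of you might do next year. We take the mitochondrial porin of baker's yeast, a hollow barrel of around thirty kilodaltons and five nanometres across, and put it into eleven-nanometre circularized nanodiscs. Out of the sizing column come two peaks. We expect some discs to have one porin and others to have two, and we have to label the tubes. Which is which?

You probably want the doubles to come out first. But picture a fence of fixed length. A second barrel gets inside only by pushing out lipid, here about forty-five kilodaltons of it. The wide, round disc becomes a compact oval, which can emerge later, right where a single porin in a smaller fence would appear. So when two barrels span the bilayer, which is the disc width minus two nanometres, pencil in "two" on the later tube. The evidence is slim, so image each peak by cryo-EM and count.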